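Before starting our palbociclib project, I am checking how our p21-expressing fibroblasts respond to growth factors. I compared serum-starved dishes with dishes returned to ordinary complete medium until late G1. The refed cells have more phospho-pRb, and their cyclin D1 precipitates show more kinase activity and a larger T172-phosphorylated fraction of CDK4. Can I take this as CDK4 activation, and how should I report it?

Yes, you can read this as activation. Cyclin D1 precipitates can mislead after cells have received palbociclib, because the drug should wash out and apparently leaves active CDK4 free of p21. Inhibition then shows in cellular phospho-pRb and p21 precipitates while cyclin precipitates stay active. Your dishes differ only in serum, so that problem does not arise. Report background-subtracted activity per recovered CDK4, phosphorylated CDK4 over total CDK4, and recovery itself across independent cultures. Your existing pull-down answers the question.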